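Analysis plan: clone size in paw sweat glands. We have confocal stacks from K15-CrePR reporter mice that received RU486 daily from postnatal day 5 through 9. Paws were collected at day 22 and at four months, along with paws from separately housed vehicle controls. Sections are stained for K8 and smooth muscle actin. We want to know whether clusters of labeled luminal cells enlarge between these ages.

We will count cells per labeled luminal cluster, average within each mouse, and compare ages as usual. Mixed starting labeling becomes a problem when K15-CrePR is induced in adults, because the promoter is then also active in myoepithelial cells. These mice were dosed as pups, when labeling appears luminal-selective, and later promoter activity should add no label without RU486, apart from leak. The design therefore needs no change. Since results differ among labs, we will confirm while counting that day 22 label lies in K8-positive cells and that vehicle labeling is negligible.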